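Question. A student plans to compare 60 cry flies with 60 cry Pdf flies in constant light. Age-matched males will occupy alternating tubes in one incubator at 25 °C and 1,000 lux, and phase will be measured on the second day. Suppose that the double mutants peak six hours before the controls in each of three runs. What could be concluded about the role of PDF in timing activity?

Model answer. A temperature gradient could not reasonably explain the gap, since the genotypes alternate within one incubator.

The design does, however, sample just one point on a stimulus-response curve for each group. Two curves can cross, and the order of the groups at one point then says nothing about their order at another. Repeating the experiment merely revisits the same point.

The curves here relate activity phase to light intensity. For cry flies the curve is nearly flat. For cry Pdf flies it runs from hours later than controls in dim light to hours earlier in bright light, a fact whose mechanism is unknown. Concluding that PDF loss advances activity would therefore be wrong as a general statement, since the same student working at 30 lux would probably conclude the opposite.

The supported statement is that double mutants peaked earlier on day two at 1,000 lux, and that dimmer light may remove or reverse the difference. To go further, the student should test about 30 flies per genotype at each of 30, 300 and 1,000 lux, measured at the tubes, and repeat the series. Phase should still be taken on day two, as the mutant rhythms soon fade. A general advance would require the same sign at every intensity.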